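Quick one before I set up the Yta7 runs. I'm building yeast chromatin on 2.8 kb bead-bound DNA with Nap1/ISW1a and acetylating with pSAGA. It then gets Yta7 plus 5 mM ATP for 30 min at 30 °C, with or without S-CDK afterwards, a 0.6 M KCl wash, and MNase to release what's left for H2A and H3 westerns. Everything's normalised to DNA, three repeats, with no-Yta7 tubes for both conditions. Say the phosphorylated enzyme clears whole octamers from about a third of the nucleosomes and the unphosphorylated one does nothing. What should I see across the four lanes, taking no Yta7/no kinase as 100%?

Let's ask what each step does to the chromatin besides its intended job. The 0.6 M KCl is there to remove Yta7, remodeller, chaperone and loose histones, but it also weakens histone–DNA contacts. Could it strip intact nucleosomes? H2A–H2B dimers come off substantially at roughly 0.8 M and above, and H3–H4 needs well over 1 M, so a brief wash should leave most octamers in place, even with acetylated tails. Any small loss also occurs in our no-Yta7 tubes. To distort the comparison, it would have to be large and specific to the Yta7 plus kinase tube, and the nucleosomes surviving whole-octamer eviction should be ordinary ones.

Next we have S-CDK and ATP. The kinase could phosphorylate other components, and ATP will drive any leftover ISW1a. But ISW1a mainly slides nucleosomes, which changes no histone totals, and our kinase-only lane covers Yta7-independent effects. Adding the kinase afterwards simply starts eviction later, with Yta7 and ATP still present.

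Then MNase releases the remaining histones, but it also digests the DNA that eviction has exposed. If we normalised to surviving nucleosomal fragments, histone and DNA would fall together and hide the effect. Normalising to total bead-bound template, measured before digestion, avoids that, since eviction leaves the template on the beads.

So we should see about 100% with neither enzyme, 100% with S-CDK alone, 100% with Yta7 alone and about 67% with Yta7 plus S-CDK, for both H2A and H3. That is roughly five or six nucleosomes lost from about seventeen per template. The H2A to H3 ratio should stay constant across the lanes, and the drop will look modest by eye, so we should quantify it within the blots' linear range.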